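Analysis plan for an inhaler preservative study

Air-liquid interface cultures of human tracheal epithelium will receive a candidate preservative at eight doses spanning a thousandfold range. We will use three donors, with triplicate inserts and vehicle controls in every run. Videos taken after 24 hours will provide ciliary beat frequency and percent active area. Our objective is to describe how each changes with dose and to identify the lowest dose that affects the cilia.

Eligibility for both fits will depend on tissue survival. An area threshold could admit killed cultures, because area and frequency derive from one optical signal and can rebound together.

For each insert, we will sample basolateral lactate dehydrogenase (LDH), film, wash, measure resistance and assay resazurin reduction. Representative inserts will undergo histology. Viability will equal 100 × (sample − blank)/(vehicle − blank), within donor and run.

Inserts with low viability plus elevated LDH, barrier collapse or cell loss will enter neither fit, regardless of their videos. They will be plotted separately and tabulated by dose as cytotoxic. LDH or resistance alone will exclude nothing. Lacking a validated cutoff, we will check 50% against pilot histology before locking it.

Survivors' low areas will stay in. Frequency will be unquantifiable without visible beating and area above noise. If doses become too sparse, we will report the highest no-effect and lowest effect doses.

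We will plot both outcomes against viability, inspect rebounds, refit at 30%, 70% and no cutoff, and compare effect doses with those for LDH and resistance.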